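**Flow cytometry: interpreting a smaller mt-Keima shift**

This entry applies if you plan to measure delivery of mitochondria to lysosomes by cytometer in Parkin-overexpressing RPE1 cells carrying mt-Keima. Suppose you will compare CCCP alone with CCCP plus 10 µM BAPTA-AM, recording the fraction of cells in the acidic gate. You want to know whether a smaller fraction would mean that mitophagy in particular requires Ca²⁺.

**Lower BAPTA-AM to 5 µM before running samples.** At 10 µM, these cells lose much of their general autophagic flux. The reporter relies on autophagy to reach lysosomes, so a cytometer cannot separate this defect from a specific one. The lower dose inhibits clearance less strongly and leaves flux detectably no different from vehicle.

**If you change the line, trigger or dose,** check flux first. Set up vehicle and each dose, with and without the trigger, each with and without 200 nM bafilomycin A1. Blot for lipidated LC3. The test counts only if bafilomycin clearly raises it in vehicle. Keep a dose whose rise matches vehicle, and lower and retest one whose rise shrinks. Small losses can escape this check. Use matched wells without bafilomycin for cytometry.

**If the shift falls only where flux falls,** make no mitophagy-specific claim.

**If it falls with flux spared,** either chelation or an off-target effect could be responsible. Keep that dose, and test Ca²⁺ dependence by silencing the mitochondrial Ca²⁺ uniporter, using microscopy and a separate flux control.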